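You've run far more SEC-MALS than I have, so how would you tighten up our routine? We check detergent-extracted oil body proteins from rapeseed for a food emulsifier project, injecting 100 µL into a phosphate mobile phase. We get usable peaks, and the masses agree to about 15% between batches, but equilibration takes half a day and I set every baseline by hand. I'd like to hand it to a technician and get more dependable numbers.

I'd standardise the detergent handling first, since it's the likeliest source of both slow equilibration and awkward baselines. Oleosins carry bound detergent and lipid, so your 15% could also reflect real differences between extracts.

1. Inject one extract three times, then on three separate days from frozen aliquots. If those agree within about 5%, work on the extraction, particularly defatting and the detergent to protein ratio. Otherwise, start with the instrument.
2. If the mobile phase is phosphate alone, add detergent above its critical micelle concentration. A reasonable start is 150 mM NaCl with 0.03% DDM, if your proteins tolerate it. Avoid Triton, which absorbs at 280 nm.
3. Make one batch of buffer per series, filtering at 0.1 µm before adding detergent. Equilibrate overnight with the RI reference cell purging, ramp gently to running flow, and leave it there, because flow changes shed particles.
4. Spin samples at 20,000 g for 10 minutes and inject 100 µL at a fixed concentration, around 1 to 2 mg/mL. Include a blank at the sample's detergent concentration to locate empty micelles. They can dominate the scattering and give a repeatable but misleading mass. Whether they do varies between preparations, so check yours, and don't assign the mass to protein if the blank reproduces your scattering peak.
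5. Begin each series with BSA, requiring the monomer to be within 5% of 66.4 kDa, and run your frozen reference extract.
6. Use protein conjugate analysis with UV and RI to separate protein from detergent mass. Typical dn/dc values are 0.185 mL/g for protein and about 0.14 for DDM. Fix the extinction coefficient, remembering that it's approximate for a mixture and that rapeseed phenolics can inflate UV readings.
7. Save a processing template with fixed baseline windows before the void and after the solvent peaks. Set drift and noise limits from your best runs, and adjust by hand only when a run fails.

For handover, have the technician process five old runs and compare their numbers with yours. If empty micelles overlap your peak, try another column or detergent. If you only need batch consistency, peak area ratios plus SDS-PAGE may be more dependable, with MALS kept for outliers.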